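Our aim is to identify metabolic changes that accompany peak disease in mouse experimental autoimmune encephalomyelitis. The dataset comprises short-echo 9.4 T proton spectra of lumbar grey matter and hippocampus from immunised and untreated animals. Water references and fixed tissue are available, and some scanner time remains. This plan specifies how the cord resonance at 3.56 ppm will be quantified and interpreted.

The central decision is to model glycine alongside myo-inositol. Brain practice treats this resonance as myo-inositol, but glycine appears to be its main source in lumbar grey matter. Integration cannot divide them, since their 15 Hz separation is smaller than typical cord linewidths.

1. We will exclude misplaced voxels and spectra with water linewidths above about 28 Hz.
2. We will fit out to 4.2 ppm with a sequence-matched basis containing both compounds, capturing myo-inositol's 4.06 ppm signal.
3. We will then remove glycine and inspect residuals at 3.45–3.65 ppm. Only the cord fit should clearly deteriorate.
4. We will tabulate, by group, how many estimates have Cramér-Rao bounds within about 15%. Widespread myo-inositol failure will be recorded as an undetermined change.
5. Because evidence for the assignment is limited, we will scan phantoms and a few mice at an echo time near 30 ms, where glycine persists as myo-inositol fades.
6. We will verify creatine's stability against water before comparing ratios.

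Higher glycine will be interpreted as altered amino acid metabolism accompanying neuroinflammation. Gliosis will be assessed separately by staining the fixed tissue.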